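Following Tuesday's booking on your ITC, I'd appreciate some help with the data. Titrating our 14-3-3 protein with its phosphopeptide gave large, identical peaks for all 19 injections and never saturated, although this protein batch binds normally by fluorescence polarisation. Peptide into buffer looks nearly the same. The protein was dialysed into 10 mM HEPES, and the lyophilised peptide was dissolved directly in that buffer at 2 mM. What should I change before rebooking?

The likeliest cause is a pH mismatch. Synthetic peptides usually carry residual TFA, which at 2 mM peptide can overwhelm 10 mM HEPES. Your peptide into buffer control shows that the heat comes from the syringe solution, and it is probably burying the binding signal.

1. Check the pH of the leftover peptide with a microelectrode or indicator strip. An acidic reading all but confirms it.
2. Dialyse the protein into 50 mM HEPES pH 7.5 with 150 mM NaCl, and keep the dialysate.
3. Dissolve the peptide in that dialysate and adjust with NaOH to within 0.05 pH units of it.
4. Lower the concentrations if affinity allows. For a Kd of a few micromolar or tighter, try 300 µM peptide against 30 µM 14-3-3 monomer. Measure the peptide concentration if you can, since powder weight overestimates it.
5. Run peptide into buffer first at your next session. The peaks should be small and uniform before you commit any protein.

If the pH already matches, or large heats persist, suspect residual salts or solvent. Exchange the peptide into dialysate using a 100 to 500 Da membrane, or order it as the chloride salt. If the blank is clean but the titration is flat, repeat at 15 °C instead of 25 °C, because the binding enthalpy may be near zero.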